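Rubber-hand questionnaires are meant to measure whether a fake hand, brushed beside a real one, feels like part of the body. A wrong-sided fake weakens ownership while touch is still felt on both, so averaging the two ratings blurs the change.

Similarly, worm scavenger cells gather peptide from many neurons and can miss extra release from a few, probably partly because the others keep secreting. In each case, something steady masks something responsive.

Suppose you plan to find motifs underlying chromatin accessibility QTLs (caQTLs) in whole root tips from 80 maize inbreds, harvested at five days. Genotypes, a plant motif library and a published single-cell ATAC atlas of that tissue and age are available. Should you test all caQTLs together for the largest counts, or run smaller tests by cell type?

A single test blends unlike components, letting the unaffected ones flatten the result. Peaks controlled by an endodermal factor resemble the ownership rating, and the remainder resemble touch, so that factor could be overlooked. Test by cell type. The benefit is known from fly tissue, and comparing both analyses should show whether maize shares it.

1. Define each cell type's accessible regions from the atlas, keeping broadly open regions separate. Its genotype needn't match yours.
2. Take both caQTLs and tested, non-associated SNPs from inside each set.
3. Compare motif disruption by Fisher's exact test, correcting across all motifs and sets.
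4. Run the pooled test for broad factors, and note which motifs appear only within sets.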